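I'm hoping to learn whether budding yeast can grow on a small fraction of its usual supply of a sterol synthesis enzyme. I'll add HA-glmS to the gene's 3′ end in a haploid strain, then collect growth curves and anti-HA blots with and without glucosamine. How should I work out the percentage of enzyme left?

Calculate it against your untagged starting strain. In Plasmodium falciparum, this cassette more than doubles pfut expression, so an impressive drop in HA can leave nearly normal protein. Treat that as a possibility to check in yeast.

Grow both strains with and without glucosamine, confirming that the parent is unaffected. Blot with an antibody to the enzyme itself, since anti-HA misses the parent, and correct for loading. The percentage left is 100 × treated tagged ÷ untreated parent. If it is near 100, deplete further before drawing conclusions from the growth curves.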